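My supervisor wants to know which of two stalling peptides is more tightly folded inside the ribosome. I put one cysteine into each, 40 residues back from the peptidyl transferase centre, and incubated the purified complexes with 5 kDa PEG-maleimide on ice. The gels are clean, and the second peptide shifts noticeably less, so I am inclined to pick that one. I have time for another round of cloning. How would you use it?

Scan single cysteines from 45 inward to 20, in five-residue steps, in both peptides. Position 40 is probably outside the tunnel, where each construct has its own maximum labelling. An extended chain can have the lower maximum, so your choice could be backwards.

Label everything identically and calculate shifted/(shifted + unshifted), corrected for background. Add sites if a curve fails to flatten at either end. Express each value relative to that peptide's outer plateau, then find where it drops through one half. Pick the peptide that stays protected farther from the transferase centre.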